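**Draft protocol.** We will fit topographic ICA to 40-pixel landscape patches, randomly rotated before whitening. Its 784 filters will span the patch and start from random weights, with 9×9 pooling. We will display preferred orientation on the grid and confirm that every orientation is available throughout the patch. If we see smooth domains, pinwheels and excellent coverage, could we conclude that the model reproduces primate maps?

**Comments.** Horizons might be expected to bias the orientations, but random rotation takes care of that.

The weakness is that order is measured in one space and coverage in another. A population can be tidily sorted in the first and randomly mixed in the second, passing both checks, because mixing puts every type everywhere.

Here energy correlations tidy the grid, which is only locally retinotopic, while orientations are expected to be scrambled across the image. Primate cortex follows the visual field smoothly, so its domains should appear in both spaces. Your result could credit a salt-and-pepper model with primate organization. The claim needs clustering in visual space:

1. Fit Gabors, excluding units with mean absolute error above 12.5% of the filter's range.
2. Plot orientations at the fitted centers, unsmoothed.
3. For four, five and six orientation classes, compute each class's Kullback–Leibler divergence from an even spread, using about one bin per unit.
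4. Compare with 10,000 matched random point sets and with orientations shuffled among centers. Claim domains only if divergence is unusually high against both.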